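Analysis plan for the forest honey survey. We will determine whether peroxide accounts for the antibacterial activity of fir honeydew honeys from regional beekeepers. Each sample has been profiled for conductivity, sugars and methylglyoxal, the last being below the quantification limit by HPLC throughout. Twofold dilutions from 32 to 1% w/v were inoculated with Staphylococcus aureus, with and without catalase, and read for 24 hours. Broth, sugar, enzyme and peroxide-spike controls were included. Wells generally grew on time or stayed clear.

Methylglyoxal (MGO) is below the quantification limit in every sample, which allows catalase rescue to be read in the standard way. Where MGO is abundant, as in manuka, catalase can reduce its effect too, and matched MGO controls with and without enzyme are needed to avoid overcrediting peroxide. These honeys contain too little for that to matter, so we will add no such controls and apply no adjustment.

Because growth was largely all or nothing, our outcome will be the minimum inhibitory concentration (MIC), defined as the lowest concentration preventing growth for 24 hours. We will accept plates on which catalase cleared the spike and left control growth unchanged.

For each honey, we will divide the MIC with catalase by the MIC without it. A reproducible increase will be attributed to peroxide. Where growth occurs at every dose with catalase, we will report that MIC as above 32% and the ratio as a lower bound. Inhibition that persists with catalase will be compared with the sugar control and reported as non-peroxide activity, without naming a compound.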